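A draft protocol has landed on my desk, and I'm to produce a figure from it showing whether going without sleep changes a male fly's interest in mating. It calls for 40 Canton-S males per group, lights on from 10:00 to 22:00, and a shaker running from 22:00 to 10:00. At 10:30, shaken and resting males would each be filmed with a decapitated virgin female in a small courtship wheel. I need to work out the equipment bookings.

The shaker stops exactly at lights-on, after just the 12 dark hours. That is ZT12-ZT0, the schedule that leaves Canton-S morning courtship roughly intact. My figure would show two similar bars and suggest, wrongly, that sleep loss is irrelevant. Sliding the window to 02:00-14:00 would lower courtship, but for a severe deficit I want 16 hours.

I can keep the filming slot by starting at 18:00, which makes it ZT8-ZT0, with about 15 seconds of shaking each minute.

Resting males alone won't tell me whether the quantity of shaking is responsible. Another 40 males therefore get 30 seconds each minute from 02:00 to 10:00, the same four hours in total with the same finish. They should lose less sleep and court much more. I'll measure walking from the films too, since the 16-hour males will be slower and the figure should show that.

I'm booking one shaker from 18:00, a second from 02:00, and the camera for 10-minute assays of all three groups at 10:30.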